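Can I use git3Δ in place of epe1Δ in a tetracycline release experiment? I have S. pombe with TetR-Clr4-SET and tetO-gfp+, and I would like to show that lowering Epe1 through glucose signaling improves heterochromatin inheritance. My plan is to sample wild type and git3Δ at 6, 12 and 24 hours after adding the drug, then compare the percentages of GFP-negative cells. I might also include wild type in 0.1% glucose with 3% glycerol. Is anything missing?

Your first sample comes six hours after release, and both of your test conditions already differ from wild type before release. Deleting git3 and lowering glucose each reduce Epe1 and increase silencing outside the mating-type boundary, yet each weakens silencing of tetO-gfp+ before any tetracycline is added. A cell that is green at 24 hours may have been poorly silenced all along, with nothing wrong with its inheritance.

I would proceed as follows.

1. Grow wild-type reporter cells in normal glucose alongside the git3Δ and low-glucose cultures, all without tetracycline.
2. Run them side by side with the same cytometer settings and the same size gate.
3. Overlay the full GFP distributions, and repeat with independent cultures. Expect both test conditions to sit toward higher GFP.
4. If that shift reproduces, report weaker initial silencing as a result in itself, and state that this assay leaves inheritance unresolved for that condition.
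5. Keep the standard release comparison for wild type and epe1Δ in normal medium. Wild type regains GFP over 24 hours, while most epe1Δ cells stay off.

It is tempting to rescue the comparison by dividing each time point by the starting off fraction. That makes every curve begin at one, but the cells still began with different chromatin.

The low-glucose arm can also mislead in the opposite direction. Silencing decays more slowly there, which looks like epe1Δ, but the cells also appear to grow more slowly. Because replication dilutes histone marks, fewer divisions can pass for better memory.

You can still ask your question about git3Δ in RNAi-deficient ago1Δ cells, where pericentric silencing depends on inheritance. There, epe1Δ restores silencing of otr::ura4+ and git3Δ partially restores it. This route isn't established for low glucose, so build your inheritance experiment around ago1Δ, ago1Δ git3Δ and ago1Δ epe1Δ strains.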